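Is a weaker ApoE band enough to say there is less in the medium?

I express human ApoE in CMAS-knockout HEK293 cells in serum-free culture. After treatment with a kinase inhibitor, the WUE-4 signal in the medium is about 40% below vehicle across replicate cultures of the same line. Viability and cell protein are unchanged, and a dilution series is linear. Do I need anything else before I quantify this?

You can quantify it as usual. WUE-4 can give a false decrease when treatment increases ApoE sialylation, which normally calls for neuraminidase and mock digests. However, your cells lack CMAS, the enzyme that makes the activated sialic acid donor, so neither group can sialylate ApoE.

Subtract background, total the ApoE bands, scale to the collected volume and normalize to cell protein. Then report inhibitor/vehicle ratios with their spread across independent cultures. The weaker band supports less ApoE in the medium, although that amount reflects uptake and breakdown as well as release.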